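How can bacteria respond to an antibiotic while their average spectrum hardly changes? Near the inhibitory dose, some cells shift one way and others shift the opposite way. The shifts cancel, and a susceptible strain can pass for resistant unless cells are examined individually.

A kinase's effect on a protein complex can also vanish. If it binds very few of the complexes, isolating them all shows almost no change, whereas isolating those attached to the kinase shows a large one. Both measurements lose an effect by combining groups that differ.

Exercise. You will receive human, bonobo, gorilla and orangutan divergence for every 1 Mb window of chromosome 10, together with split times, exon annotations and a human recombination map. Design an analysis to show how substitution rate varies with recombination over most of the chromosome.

Solution. The windows also form distinct groups. The interior, like the kinase-bound pool, must be isolated to be seen. The ends resemble the cells shifting the other way, since their heavy recombination and roughly 5% faster divergence add positive covariance. They can even outweigh the interior, giving you the wrong sign for it.

In great apes, a covariance that is positive and rising overall can be negative and falling in the middle half. This fits more efficient purifying selection, but other groups' results are mixed, so a full answer tests for it. Inspect divergence profiles for ends that rise with deeper splits. Calculate each pair's covariance with all windows and with the middle half, then repeat with nearby cutoffs. Plot these against split time and present both slopes, each estimating twice the covariance of substitution rate with recombination.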